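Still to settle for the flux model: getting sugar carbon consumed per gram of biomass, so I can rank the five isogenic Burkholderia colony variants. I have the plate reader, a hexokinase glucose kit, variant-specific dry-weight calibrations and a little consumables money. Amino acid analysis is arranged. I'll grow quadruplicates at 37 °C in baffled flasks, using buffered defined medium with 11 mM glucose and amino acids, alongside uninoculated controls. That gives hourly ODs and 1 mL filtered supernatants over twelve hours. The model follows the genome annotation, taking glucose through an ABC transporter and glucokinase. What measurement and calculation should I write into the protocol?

The hexokinase kit reports how much glucose has left the medium, which equals sugar carbon consumed only if none has been converted into something that stays outside the cells. Many Burkholderia oxidize glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate in the medium and be taken up later. An annotated ABC transporter and glucokinase do not exclude this route, and well-aerated flasks with 11 mM glucose could favour it. The kit detects neither acid, so it would count both as consumed carbon.

How much oxidation occurs in these variants is unknown, but their shared background does not guarantee that the error cancels. Colony variants can differ in metabolic regulation, and a strong oxidizer could rank as the heaviest consumer while importing relatively little. The buffer could conceal the acidification, and uninoculated controls cannot reveal a conversion that requires cells. Using only the endpoint would not be safe either, since the acids may remain at twelve hours.

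The other likely distortions are covered. Variant-specific dry-weight calibrations handle differences in light scattering, amino acid analysis accounts for the second carbon source, and the uninoculated flasks track evaporation and abiotic loss.

Write in measurement of glucose, gluconate and 2-ketogluconate on the same filtered supernatants. Spend the consumables money on an enzymatic gluconate kit and a 2-ketogluconate assay, such as o-phenylenediamine derivatization, with standards made in your medium. All three compounds have six carbons, so sugar carbon consumed, in mmol per litre, is six times the fall in their summed millimolar concentrations, corrected against the uninoculated controls. For each flask, plot this against dry biomass formed in grams per litre during exponential growth, and rank the variants by the mean of their four slopes. If the acids prove negligible, the calculation reduces to glucose disappearance. If they accumulate, use the corrected values and add periplasmic oxidation and acid uptake to the model.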